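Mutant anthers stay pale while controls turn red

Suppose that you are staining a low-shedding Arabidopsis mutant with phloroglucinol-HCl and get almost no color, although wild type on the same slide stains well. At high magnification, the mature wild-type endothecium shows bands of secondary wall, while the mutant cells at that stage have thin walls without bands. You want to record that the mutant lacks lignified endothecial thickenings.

A verdict based on color alone could call a lignified wall missing when it is still there. That risk arises with mutants such as cand1-3, whose pale anthers keep roughly normal lignin autofluorescence, open normally and shed poorly because the pollen aborts.

Here, however, you can see that the secondary wall bands themselves are absent. Those bands carry the endothecium's lignin, so the weak reaction has its ordinary meaning, and the red control shows that the reagent works. Accept the stain and record that the mutant lacks lignified endothecial thickenings.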